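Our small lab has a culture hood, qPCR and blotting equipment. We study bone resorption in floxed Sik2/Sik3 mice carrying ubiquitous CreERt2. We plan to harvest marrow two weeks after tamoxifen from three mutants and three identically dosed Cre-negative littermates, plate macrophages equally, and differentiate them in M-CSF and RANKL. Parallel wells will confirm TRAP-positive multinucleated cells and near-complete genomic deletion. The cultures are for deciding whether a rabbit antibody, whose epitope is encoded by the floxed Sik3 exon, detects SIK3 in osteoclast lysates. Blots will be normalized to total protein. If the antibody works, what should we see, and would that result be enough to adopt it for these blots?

You should see a band at the size of full-length SIK3, roughly 150 kDa or somewhat above, in all three Cre-negative cultures, and it should be absent or much weaker in all three mutants. Because the epitope lies in the floxed exon, any truncated product of the deleted allele should be invisible. A faint residual band would fit a few unrecombined cells.

A disappearing band strictly shows that the antibody binds something the mutant cultures lack, and they lack SIK2 as well. Cross-reaction with that related kinase is plausible, but SIK2 is a substantially smaller protein, running at around 110 to 130 kDa, so an ordinary gel and ladder will separate the two. A band could also vanish because the mutant cells failed to become osteoclasts, but your parallel TRAP wells address that, while equal plating and total protein normalization cover differences in the amount of material. Tamoxifen exposure is matched. An unrelated protein might fall after SIK loss or Cre activation, but it would have to cross-react, migrate with SIK3 and nearly disappear in every mutant, which is too remote a coincidence to justify another experiment.

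Conversely, a good antibody could look nonspecific if SIK3 persisted in the mutants. Outgrowth of undeleted cells would show up in your genomic assay, since you are testing the differentiated cultures themselves. Leftover protein is very unlikely to survive two weeks in the mouse followed by proliferation and differentiation in culture. Three mice per group is ample for an essentially present-or-absent result.

Go ahead as planned. If the correctly sized band is clear in controls and lost in mutants, there is little risk that it is anything other than SIK3, and that is enough to adopt the antibody for these osteoclast blots.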